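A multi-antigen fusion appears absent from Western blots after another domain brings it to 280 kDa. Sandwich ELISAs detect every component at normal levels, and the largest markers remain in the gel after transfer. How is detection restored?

Change the transfer conditions, because the fusion is almost certainly staying in the gel along with the large markers. The normal ELISA results indicate that expression is fine.

Run the sample on a 3 to 8% Tris-acetate gel, or a 6% Tris-glycine gel, so that the protein can escape the matrix. Use wet transfer onto methanol-activated 0.45 µm PVDF in 25 mM Tris and 192 mM glycine, with 5 to 10% methanol and 0.02 to 0.05% SDS. Lower methanol limits gel shrinkage, while SDS keeps large proteins soluble and moving. Transfer at about 30 V for 16 hours at 4 °C. If only a rapid semi-dry system is available, use the Tris-acetate gel with the high molecular weight program and extend the time.

Include the previous, smaller fusion as a positive control and a ladder extending above 300 kDa. Afterward, stain the membrane with Ponceau S and the gel with Coomassie to confirm that large proteins have moved. A second membrane behind the first will reveal any protein passing through, in which case reduce the SDS.

If the markers transfer but the fusion is still missing, suspect aggregation during sample preparation. Heat at 70 °C for 10 minutes in LDS buffer with fresh 50 mM DTT instead of boiling, and leave the wells and stacking gel attached during transfer so that trapped material can be seen. The remaining possibility is cleavage near the new domain, since fragments can still register in ELISAs. Probing with antibodies against each end will reveal the smaller bands. Protease inhibitors help if cleavage occurs after harvest, while cleavage during expression usually calls for a different linker.

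Should blotting remain unreliable, an ELISA that captures one terminal domain and detects the other provides good evidence that the full-length protein is present.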